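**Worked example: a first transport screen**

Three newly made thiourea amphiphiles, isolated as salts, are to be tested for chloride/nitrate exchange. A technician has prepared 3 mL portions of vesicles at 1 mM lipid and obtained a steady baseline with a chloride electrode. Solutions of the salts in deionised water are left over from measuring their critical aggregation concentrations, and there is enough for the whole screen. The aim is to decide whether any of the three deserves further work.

The leftover solutions are in plain water, from which self-associating transporters can seem inactive. Start instead with 5 mM stocks in pure DMSO, adding 60 µL (10 mol%) straight to stirred vesicles, then more as solvent blanks permit. Confirm every aqueous negative this way.

This preference is not universal, and laboratories differ. For unclear reasons, some salts retain their potency from 95:5 water/ethanol in pH-gradient experiments. Test the three solvents side by side in your own assay, and always document stock solvent and concentration.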